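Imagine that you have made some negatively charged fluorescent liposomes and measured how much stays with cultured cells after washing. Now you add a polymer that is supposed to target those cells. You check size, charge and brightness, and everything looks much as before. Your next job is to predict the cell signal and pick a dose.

Ask which polymer you added and how it is held, because covering the surface can take away binding you already had. Stand poly(L-glutamate) chains densely on end, and expect association to fall about tenfold. Lay them over a polycation, and expect it to climb about tenfold. Treat these as first guesses from one ovarian cancer line. Tethered hyaluronan can actually improve uptake into CD44-rich liver cancer cells.

So put each coating beside bare particles on your own cells, equally dosed and below saturation. Subtract background and divide coated by bare. The reciprocal estimates your dose multiplier.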